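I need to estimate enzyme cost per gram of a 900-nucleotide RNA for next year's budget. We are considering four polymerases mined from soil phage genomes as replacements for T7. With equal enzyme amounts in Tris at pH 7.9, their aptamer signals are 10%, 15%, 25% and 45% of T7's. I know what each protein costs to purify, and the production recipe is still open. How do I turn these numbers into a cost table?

Measure yields at pH 6.5 before you build the table. Your calculation will divide by yield, and standard T7 buffer can understate a mined polymerase's output about two- to sixfold if it prefers mild acidity. Its cost would be inflated by the same factor, so you could reject the cheapest option. Such peaks can be too sharp for a check at 7.0 to reveal much.

First, verify each promoter against a consensus from several genes in its own phage, since copying a fixed stretch before the capsid gene can clip it.

Run all four enzymes and T7 at pH 6.5 and 7.5, preferably also at 6.0 and 8.0. Use 37 °C unless a phage's habitat suggests otherwise. Replace Tris with 40 mM MES for 6.0–6.5 and HEPES for 7.0–8.0. Check pH in the warm mixture containing NTPs and magnesium, and try two buffers at one shared pH to detect buffer effects.

Give anything weak but active a half-unit series from 6 to 9, going further if the maximum falls at either end. Tune promoter, temperature and magnesium afterward.

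Read samples after dilution into a common neutral dye buffer, because the reporter responds to pH. Shortlist by each enzyme's best blank-subtracted signal divided by T7's best.

Now make your actual 900-nucleotide RNA, measure its purified mass and determine the full-length fraction on a denaturing gel. Fluorescence cannot supply either number. If double-stranded RNA affects cleanup costs, assay it with T7 at matched pH. Then calculate:

Enzyme cost per usable gram = enzyme cost per reaction ÷ (grams of RNA per reaction × full-length fraction).

Do not budget for an assumed improvement. Acidic optima are documented for very few enzymes, and only your measurements will show whether these four have them.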